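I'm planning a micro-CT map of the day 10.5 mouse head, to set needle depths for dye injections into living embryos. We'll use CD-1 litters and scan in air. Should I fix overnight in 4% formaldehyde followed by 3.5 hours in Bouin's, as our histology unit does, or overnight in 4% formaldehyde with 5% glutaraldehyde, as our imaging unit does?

You'll be carrying distances from preserved tissue back to living tissue, and the chemistry that immobilises soft material can also move it. Structural biologists meet this when formaldehyde clumps purified proteins, making the particles measure too large. Heads tend to err the other way, probably through water loss, so your needle could stop short.

With Bouin's, the linear loss can reach 26–27%, well past the 10–20% people tend to budget for. You would have to divide centroid size by about 0.735, and that wouldn't repair altered proportions. Formaldehyde–glutaraldehyde costs only about 2–8%.

I'd take the imaging unit's recipe, adding an hour in iodinated contrast agent. Don't drop to 1% glutaraldehyde for its better size retention, as those heads can deform more in air, possibly by sagging. Experience varies among labs, so photograph a pilot litter submerged, in a constant pose, before fixation, after it and after scanning. Check the shapes, and use your own retained fraction, probably near 0.92, to correct the map.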